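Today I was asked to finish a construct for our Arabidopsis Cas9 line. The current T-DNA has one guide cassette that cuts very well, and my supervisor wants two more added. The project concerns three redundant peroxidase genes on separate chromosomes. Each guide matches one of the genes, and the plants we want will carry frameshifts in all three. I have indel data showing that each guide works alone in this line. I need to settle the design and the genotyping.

Adding cassettes beside a strong guide makes me pause, so I should recall when that causes trouble. The concern belongs to homology-directed knock-ins in which several cassettes aim at a site that one already targets efficiently. There, cutting may not rise, and precise insertions can fall while junction PCR stays positive. Even that rests on little evidence, with mixed findings among labs, and anyone in that position should check against a one-cassette control.

My three guides go to three separate genes, and I want frameshifts from end joining. Each site gets just one cassette, and there is no donor repair to lose. Leaving a guide out would simply leave its gene intact. The ordinary multiplex construct is right.

1. I will confirm that each guide cuts early in coding sequence shared by the gene's splice forms, and review its predicted off-target sites.
2. I will assemble all three cassettes in one T-DNA and sequence the plasmid to make sure none was lost.
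3. I will dip the Cas9 line and select a few dozen T1 plants.
4. I will amplify and sequence each target separately, with the untransformed parent as a control. Comparing indel frequencies with my single-guide data will show whether every guide still works in the combined vector.
5. I will collect seed from plants with strong editing at all three genes. T1 leaves can be mosaic, so I cannot assume that their mutations will be inherited.
6. I will genotype the progeny, favour those that have lost the guide T-DNA, and self or cross them until all three frameshifts are homozygous. In-frame changes will not count.
7. I will keep at least two independent triple mutants for phenotyping.

I can order the oligos for both additional cassettes this afternoon.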